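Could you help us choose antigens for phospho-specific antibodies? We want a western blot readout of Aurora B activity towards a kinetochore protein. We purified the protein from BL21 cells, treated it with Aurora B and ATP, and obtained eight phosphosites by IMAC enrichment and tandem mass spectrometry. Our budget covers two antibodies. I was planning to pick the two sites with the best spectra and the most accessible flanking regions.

Before ordering, establish which sites depend on Aurora B. Bacterially made protein can give excellent phosphopeptide spectra without any added kinase, so you could buy an antibody that reports nothing about your enzyme. Reports of this background are mixed, which is why you should test your own batch.

1. Incubate that batch with ATP, with and without Aurora B, at least three times each. Background appears intermittently, and a lone control can easily miss it.
2. Add equal β-casein before digestion and keep enrichment, acquisition and searching identical. Run the controls first.
3. Tabulate detections for each site. Integrate its peptide peaks in all runs, including those lacking an identification, and normalise to the spike.
4. Shortlist only sites that rise reproducibly above the controls by clearly more than the variation between replicates.
5. Confirm your favourites by comparing radiolabelled ATP incorporation into wild-type protein and alanine mutants, alongside substrate-only and kinase-only reactions.

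Then choose two confirmed sites by antigen quality. You will still need to show that their signals follow Aurora B activity in cells.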